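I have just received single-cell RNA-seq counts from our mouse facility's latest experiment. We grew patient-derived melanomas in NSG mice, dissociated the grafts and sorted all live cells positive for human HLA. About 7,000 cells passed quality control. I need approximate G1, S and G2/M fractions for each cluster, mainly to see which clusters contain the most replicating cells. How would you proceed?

Run Seurat's CellCycleScoring with its default gene lists, which is the right choice here. Normalize the human counts, supply cc.genes.updated.2019$s.genes and cc.genes.updated.2019$g2m.genes, and score all the cells together. Then tabulate phase by cluster, separately for each graft.

Those defaults become unreliable in cells unlike the human tumors they came from. In purified S-phase mouse embryonic stem cells, for example, both scores can fall below zero so often that most cells receive the fallback G1 label. Ordering such cells calls for markers fitted to the replicated fraction of each cell's genome.

Your mice are only the hosts. The sequenced cells are human melanoma, collected across all phases, so they match the source of the markers and you have no need for paired DNA sequencing.

As usual, check that PCNA and MCM genes are enriched among the S calls, and TOP2A and PLK1 among the G2/M calls. Report the fractions as transcriptional estimates, and describe the G1 class as G0/G1, because the scores do not separate resting cells from cycling G1 cells.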